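A fly geneticist would naturally assume that the repressor GAL80 shuts off a transgene wherever its promoter is said to work. Some neurons nevertheless keep expressing, probably because they have too little repressor. They can go on producing an effect that is then credited to other cells.

A heart researcher might likewise trust a fluorescent reporter to flag every activated fibroblast. Shortly after a mouse heart attack it misses most, probably because it trails the activation protein. Bright cells are mostly genuine, but dark cells are a mixture. Each researcher has subtracted a population without confirming that all of it was caught.

**Exercise**

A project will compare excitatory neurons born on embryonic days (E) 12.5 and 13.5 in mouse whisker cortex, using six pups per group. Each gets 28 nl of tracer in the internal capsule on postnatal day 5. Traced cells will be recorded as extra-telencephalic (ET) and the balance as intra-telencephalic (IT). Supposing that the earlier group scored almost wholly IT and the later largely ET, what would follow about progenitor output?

**Solution**

The IT figure is obtained by subtraction, so it absorbs every failure of detection. If failures differ between groups, they imitate a biological difference. The tracer stands where the repressor and reporter stood, and untraced neurons resemble the dark fibroblasts. Small capsule injections mainly label E13.5 births and almost entirely miss the E12.5 cohort, which is also non-callosal. Concluding that progenitors switch from IT to ET could put the sequence backwards.

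All that follows is that many E13.5 neurons project subcortically. As with staining fibroblasts for the protein itself, the solution is a direct test. Immature IT neurons broadly send axons into the corpus callosum, so saturate it on day 5, before pruning. Use 0.5% fluorescent cholera toxin B, about 460 nl per site, at 1.0 and 1.4 mm behind bregma and 0.5 mm lateral. Score contralateral labeling on day 10. Add an E14.5 group, when many deep IT neurons are born, and report cells negative by both routes separately.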